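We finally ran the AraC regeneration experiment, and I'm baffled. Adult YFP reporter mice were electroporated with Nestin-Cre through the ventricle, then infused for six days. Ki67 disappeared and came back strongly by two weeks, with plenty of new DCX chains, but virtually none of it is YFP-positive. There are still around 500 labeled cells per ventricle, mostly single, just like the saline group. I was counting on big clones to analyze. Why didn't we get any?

You most likely labeled ependymal cells and their GFAP-positive neighbors at the surface. Ependymal cells take up most ventricular plasmid, express nestin and survive AraC because they don't divide. Regeneration comes from quiescent stem cells, which express little nestin and which adult electroporation essentially misses, even with a GFAP promoter. Any activated stem cells you labeled were vulnerable to AraC, but single cells in the saline group suggest you hit few, if any, to begin with. The depletion and recovery themselves worked.

Your existing tissue should settle it:

- Stain for YFP with FoxJ1 or S100β, acetylated tubulin and GFAP. I expect FoxJ1-positive cells at the surface, many multiciliated and some also GFAP-positive, whereas B1 cells have one cilium and a long basal process.
- Check the migratory stream and olfactory bulbs, since departing progeny can leave a clone looking like a single cell. Almost no YFP there in either group supports mistargeting. A few labeled neurons still fit, because electroporated cells make some without joining in regeneration.

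For the repeat, use GLAST-CreERT2 or hGFAP-CreERT2 mice with your reporter, or Confetti to separate neighboring clones. Pilot single tamoxifen doses of roughly 10 to 50 mg/kg, aiming for a few well-separated stem cells per wall. Wait two weeks and confirm labeled neuroblasts, plus full-sized labeled spheres from a fully induced littermate, before implanting pumps. Then collect at pump removal and about one and two weeks later. Whole mounts make clones easier to reconstruct.

If breeding would take too long, inject dilute GFAP-Cre adenovirus into your existing reporters, or electroporate Cre neonatally, accepting that those clusters may predate AraC.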